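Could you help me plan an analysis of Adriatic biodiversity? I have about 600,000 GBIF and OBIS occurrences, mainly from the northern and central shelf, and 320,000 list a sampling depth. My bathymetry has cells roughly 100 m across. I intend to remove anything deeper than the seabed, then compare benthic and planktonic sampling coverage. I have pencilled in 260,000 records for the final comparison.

Pencil in nearer 160,000, of which perhaps only five percent will be benthic. Your deletion rule could halve the records with depths, hitting the shelf hardest and exaggerating gaps in bottom sampling. The evidence is limited and other teams' results vary, so pilot this plan on a random draw.

Start by dividing the sea at 500 m. Exclude records whose stated depth exceeds that value but whose coordinates fall in the shallower zone. I would expect very few. Place your 280,000 records without depth into zones by location, and tag them for use in overall coverage.

Then work out d, the stated depth minus the cell depth, keeping both positive. Choose a margin t from your providers' depth accuracy. A record is benthic within ±t, planktonic when d < −t, and withheld but kept when d > t. List coastal records lacking a cell separately.

Present the contour exclusions and the withheld records as distinct results. Finally, map the withheld stations, repeat with other margins, and check which labels familiar bottom dwellers such as sponges received.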